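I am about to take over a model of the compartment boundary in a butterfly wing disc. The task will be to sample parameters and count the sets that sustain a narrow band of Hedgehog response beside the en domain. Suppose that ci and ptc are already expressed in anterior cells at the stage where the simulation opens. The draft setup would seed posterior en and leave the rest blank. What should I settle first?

The blank anterior cells bother me, because they would lack regulators that the tissue already has. A failed run might then reflect my starting values even when the parameters can support the band.

In the von Dassow model of four-cell fly segments, this matters a great deal. Zeros miss most workable sets, and starting the ci and ptc subnetwork at steady state gives about six times as many. Whether a wing model gains as much is an open question, so I will borrow the procedure without promising the number.

For each parameter set, I will turn off EN and HH and solve for the levels at which ci, CI, CN, ptc and PTC stop changing. Anterior cells get those levels. Posterior cells get their en seed and zeros for those five. Anything truly absent at this stage stays at zero. None of this requires a real disc to sit at steady state.

I will check that the solutions are nonnegative and that the loaded cells match the expression domains. Then I will launch the screen from these per-set starts.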